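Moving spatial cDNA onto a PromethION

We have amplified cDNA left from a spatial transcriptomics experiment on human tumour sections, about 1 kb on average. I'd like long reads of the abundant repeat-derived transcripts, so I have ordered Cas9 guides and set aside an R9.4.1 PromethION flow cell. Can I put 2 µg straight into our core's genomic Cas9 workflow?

Block the 3′ ends first. Short cDNA has numerous hydroxyls that survive phosphatase and apparently still attach adapters, leaving upwards of half your pores unproductively occupied.

Give your 2 µg two hours at 37 °C with terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) in 50 µL of transferase buffer. Heat-inactivate (75 °C, 20 minutes), bead-purify, then start the workflow. Between cutting and tailing, digest Cas9 with thermolabile protease and inactivate that too, for roughly quadruple the yield. Evidence is slim, so verify that adapter occupancy is minimal early on.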